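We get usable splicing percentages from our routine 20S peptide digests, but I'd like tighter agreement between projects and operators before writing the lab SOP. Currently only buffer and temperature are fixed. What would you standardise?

I'd standardise the extent of digestion, substrate length and the way you calculate the percentage first. Products get cut again as substrate runs out, and percentages based on sequence counts and on signal can differ enormously.

- Compare samples at a fixed substrate consumption, say 40 to 60%, chosen from a short time course.
- Define the percentage, for example as spliced signal over total product signal, excluding the parent. Treat it as a relative measure, because peptides ionise differently.
- Match substrate lengths, and report products retaining either substrate end separately from internal ones. They tend to be spliced more often, so short substrates can inflate percentages based on sequence counts.
- Fix the 20S source and subtype, use single-use aliquots, and check each lot's activity.
- Fix concentrations and volume. A reasonable start is 40 µM substrate with 2 µg of 20S in 100 µL, using net peptide content and at least 95% purity.
- Use one quench, desalting method, injection load and LC-MS method.
- Lock the software version, search space and false discovery threshold, and prefer an unspliced explanation when both fit.
- Require time-zero and enzyme-free controls, since synthesis impurities can resemble spliced products. Some only do so once cut, so also search undigested substrate for faulty precursors, especially deletions, and exclude products sharing their junctions.

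Include one reference substrate in every batch. Before finalising the SOP, have each operator digest it in triplicate on three days, and set acceptance limits from that spread. Also give everyone the same raw files to analyse, which quickly shows whether disagreement arises at the bench or the computer.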